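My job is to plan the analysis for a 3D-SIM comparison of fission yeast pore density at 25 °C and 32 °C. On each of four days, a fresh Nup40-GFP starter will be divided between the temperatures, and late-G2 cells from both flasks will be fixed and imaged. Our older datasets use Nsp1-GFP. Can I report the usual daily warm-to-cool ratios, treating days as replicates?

We'll be recognising pores by a different component from before, and a count can move when its label does. Nucleoporin markers disagree in this way, for reasons still unknown, even at matched brightness. Had the old Nsp1-GFP data supplied my cool reference, an offset could have posed as a temperature effect.

For that to happen, the marker must differ between numerator and denominator. Mine come from a single Nup40-GFP starter, at one stage, on one day, and the older numbers never enter the calculation. These are just the conditions under which ratios work. I'll divide each density by its day's 25 °C mean and report the four daily ratios with their spread.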